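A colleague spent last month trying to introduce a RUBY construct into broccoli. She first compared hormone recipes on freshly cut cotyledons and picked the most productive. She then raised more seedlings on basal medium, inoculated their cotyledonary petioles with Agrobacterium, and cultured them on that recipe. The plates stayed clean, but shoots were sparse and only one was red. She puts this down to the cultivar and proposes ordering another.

It is too soon to blame the cultivar. Her recipe was chosen on tissue that had never met Agrobacterium, and infected tissue can behave very differently. In the related Chinese cabbage, inoculation commonly takes away around half the shoots and pushes the best NAA concentration higher.

That crop also offers a remedy with unexpected timing. Germinating the donor seed on 50 µM tenoxicam, a suppressor of plant immune responses, improves later regeneration by a third or so. The same dose brings nothing once co-cultivation or shoot induction is under way. The evidence is slight, and the drug does not work in every species or every Brassica, so she should check both the effect and its timing in broccoli.

I recommend the following repeat.

1. Set up three groups that receive 50 µM tenoxicam at just one stage each: germination, co-cultivation or shoot induction. Germination is the leading candidate and must be arranged before the sterilised seed is sown. Add matching solvent controls and an uninfected group, aiming for three replicates of 50 explants.
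2. Dip the petioles of excised cotyledons for roughly two seconds at an OD600 of 0.2, then hold them at 23 °C for three days without light. These borrowed settings may need adjustment.
3. Induce shoots with cytokinin, NAA, silver nitrate and an antibiotic that removes Agrobacterium, at about ten explants per dish, 25 °C and 14 hours of light daily. Rely on red colour and leave out kanamycin and hygromycin, which would depress regeneration again.
4. On additional infected explants, compare her NAA concentration with several above it, leaving cytokinin alone.
5. Between days 25 and 30, work out total and red shoots per explant. Root and genotype the red ones, recording their origins so that one event is not counted twice.

She should keep tenoxicam only if it beats the solvent, and reconsider the cultivar after that.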